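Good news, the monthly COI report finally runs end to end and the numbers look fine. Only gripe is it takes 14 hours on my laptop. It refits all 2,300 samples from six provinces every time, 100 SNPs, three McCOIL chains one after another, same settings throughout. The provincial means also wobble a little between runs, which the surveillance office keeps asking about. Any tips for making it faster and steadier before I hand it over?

Run the chains in parallel and stop refitting data that haven't changed. The wobble is most likely ordinary MCMC sampling noise.

1. Give each chain its own R process, using future or parallel, and its own output filename. With three free cores and enough memory, 14 hours should drop to about five.

2. Fit each province separately, save the results, and refit only those with new samples. This also gives each its own allele frequencies, which is usually more appropriate. Compare once against the pooled fit, as means may shift, and pool small provinces with similar neighbors.

3. Fix a different seed for each chain, and keep sample order and package versions constant, so identical input gives identical output.

4. Check convergence, since seeds only hide noise. Look for overlapping traces, R-hat below about 1.01 and an effective sample size above 400 for each provincial mean. Shorten the chains only if they pass comfortably, and lengthen them if they disagree.

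5. In low-transmission provinces, look for high COIs with few or no heterozygous calls. With the categorical method, a generous maxCOI can occasionally produce these and inflate the mean. If you find any, cap at the highest COI that independent local genotyping supports, keep M0 within it, and compare a few caps, since too low a cap hides complex infections.

6. Calculate the provincial mean at each iteration after burn-in, then pool the chains. This is steadier than averaging integer COI calls and gives you a credible interval.

For the surveillance office, report one decimal place with the interval, and explain that new samples can slightly revise earlier estimates. If every province gets new samples monthly, freeze completed years and refit only a recent window.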